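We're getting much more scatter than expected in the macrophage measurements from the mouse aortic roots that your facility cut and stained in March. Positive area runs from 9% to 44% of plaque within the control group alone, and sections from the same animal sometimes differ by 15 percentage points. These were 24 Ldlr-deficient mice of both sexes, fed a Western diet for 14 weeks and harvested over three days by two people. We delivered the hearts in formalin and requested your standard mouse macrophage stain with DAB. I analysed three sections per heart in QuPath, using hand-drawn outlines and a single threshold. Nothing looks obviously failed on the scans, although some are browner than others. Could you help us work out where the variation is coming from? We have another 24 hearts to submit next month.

The likeliest cause is uneven DAB intensity combined with a single threshold, followed by differences in section level. Both can produce scatter within one animal, whereas sex and fixation time would mainly add differences between mice.

Please send us your QuPath project and each mouse's sex, harvest day, dissector and time in formalin, so we can compare them with our staining records. Meanwhile, check background DAB in unaffected media. If it tracks positive area, reset the stain vectors and apply one background-based threshold rule, blinded. If not, compare valve levels and outlines in the most discordant sections, particularly whether necrotic cores were included. We can then restain spare sections together if needed. If our records show we used Mac-2, we should add CD68 for both cohorts, because Mac-2 misses a share of macrophages that can vary with plaque stage and treatment.

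For next month, standardise perfusion, fix for 24 hours, transfer to 70% ethanol and request matched levels in one staining run.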